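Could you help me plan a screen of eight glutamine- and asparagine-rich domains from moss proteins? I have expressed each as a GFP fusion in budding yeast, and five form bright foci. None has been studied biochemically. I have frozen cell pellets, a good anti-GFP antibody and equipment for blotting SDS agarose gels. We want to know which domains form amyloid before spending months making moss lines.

A quick screen could discard your most stable amyloids. Familiar yeast prions give a smear in unheated SDS and collapse to monomer on boiling, but an unfamiliar amyloid may partly survive boiling, or enter the gel only afterward. Run every fusion both ways, and count a polymer smear in either lane.

1. Lyse the cells and clear at 1,600 g for 10 minutes. A hard spin can remove large aggregates.
2. Add sample buffer to give 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol.
3. Divide each sample. Leave half at room temperature and put half in boiling water, both for about 7 minutes.
4. Load the halves side by side on 1.8% agarose with 0.1% SDS. Include soluble GFP and a GFP-tagged amyloid known to dissolve on boiling.
5. Blot the gel with its wells attached. Check that the boiled amyloid control collapsed, since otherwise a surviving smear could reflect poor heating.

Call a smear that disappears on boiling conventional amyloid. Call one that persists, or appears only after boiling, heat-resistant amyloid, even if the unheated lane is empty or shows just monomer or well signal. Monomer alone in both lanes means none was detected, which is also what liquid foci would give. If nothing migrates in either lane, check expression, the clearing pellet and transfer before deciding.

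The evidence for these heat-resistant patterns is thin, and detergent resistance does not prove structure. Before making moss lines, check that the foci stain with thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. You need the dye because gel-like condensates can also withstand hexanediol.

Test any longer constructs afresh, and report negatives only for this strain and expression level, since some domains need a resident prion to nucleate.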